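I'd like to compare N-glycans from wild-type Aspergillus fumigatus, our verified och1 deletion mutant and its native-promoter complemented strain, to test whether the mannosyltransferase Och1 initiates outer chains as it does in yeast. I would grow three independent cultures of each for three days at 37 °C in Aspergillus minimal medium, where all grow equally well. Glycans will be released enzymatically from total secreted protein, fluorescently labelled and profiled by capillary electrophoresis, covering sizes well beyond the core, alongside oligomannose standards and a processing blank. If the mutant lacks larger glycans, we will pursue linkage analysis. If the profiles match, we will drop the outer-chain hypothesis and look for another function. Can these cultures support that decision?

Your strains and controls would make a positive result persuasive. Equal growth removes the obvious growth-rate confound, complementation ties a difference to och1, and the standards, blank and size range should let you recognize larger glycans. Those could reflect galactofuranose or other additions instead of an outer chain, but your linkage analysis would address that.

Matching profiles are harder to interpret. A deletion can only remove a structure that the wild type makes under your conditions and that reaches your sample. Baker's yeast builds long outer chains routinely, but you cannot assume that of Aspergillus, whose secreted proteins largely carry modest oligomannose glycans. Medium can change both glycosyltransferase activity and which proteins are secreted, and nothing you describe establishes that elongation occurs in minimal medium. Equal growth doesn't settle this, because it is also what you would see if the pathway were idle.

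There is also the three-day incubation, during which secreted mannosidases could trim extended chains, and the possibility that the relevant proteins stay mostly in the wall. Either could leave all three strains with the same core-sized profile even if Och1 does exactly what you propose. Replicates would reproduce that match, the complemented strain would have nothing visible to restore, and the standards would show only that the separation works.

So the meaning of a match depends on the wild type. If it has clear outer-chain-sized mannose glycans that persist in the mutant, you have evidence that Och1 is not required to make them, although redundancy remains possible. If it has none, the hypothesis has not been tested. I can't say which you will find, but the second outcome is plausible enough that your rule could make you discard a correct idea.

As planned, then, these cultures could justify pursuing the hypothesis but not automatically dropping it. First profile the wild type alone in minimal and a rich complete medium, sampling early as well as at three days, and then run the three-strain comparison under a condition that yields larger glycans. If none does, record Och1's role in outer-chain initiation as unresolved.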